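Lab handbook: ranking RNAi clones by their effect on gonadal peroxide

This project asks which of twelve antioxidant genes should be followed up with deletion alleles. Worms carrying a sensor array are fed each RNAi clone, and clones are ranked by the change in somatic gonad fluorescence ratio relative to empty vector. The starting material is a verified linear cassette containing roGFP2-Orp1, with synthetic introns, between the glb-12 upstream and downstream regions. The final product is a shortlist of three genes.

1. Before making lines, amplify and purify glb-12 intron 1, introns 2 and 3 together, and intron 4 from genomic DNA. The flanks need native introns for somatic gonad expression, and synthetic ones will not do. With the cassette alone, you could end up ranking background or signal from neighboring tissues.
2. Co-inject each fragment at 2–6 ng/µL with the cassette at 50 ng/µL and myo-2p::mCherry at 2.5 ng/µL. This supplies the introns without recloning. Include the fragments in the DNA total when calculating carrier.
3. Examine the somatic gonad in at least ten animals from several lines, beside a full genomic reporter and lines made without fragments. The size of the benefit is unknown, and a red pharynx shows only that an array is present.
4. Use one validated line for all clones, so that differences between arrays do not affect the ranking.
5. Measure only animals with clear somatic gonad signal, because arrays are mosaic. Subtract background in both channels, calculate ratios, and rank clones against same-day empty vector controls.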